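A mouse geneticist would naturally assume that the longer you wait after deleting a gene, the clearer the result. But if developing sperm cells need that gene, the ones that lose it die. Later samples are filled with cells that escaped, and a successful deletion looks like a failure.

Microscopists can be similarly deceived by PP7, a protein used to attach things to RNA. In living cells it holds on for mere seconds, and nobody knows why. Photograph it occasionally and most binding goes unseen. The biology differs, but in each case the evidence is gone before anyone looks.

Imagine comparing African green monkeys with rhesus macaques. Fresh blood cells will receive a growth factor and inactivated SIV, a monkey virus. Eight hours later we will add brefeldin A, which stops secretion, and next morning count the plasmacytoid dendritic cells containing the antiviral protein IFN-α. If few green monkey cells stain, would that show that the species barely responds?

Protein exported during those eight hours is as invisible as a dead sperm precursor or a visit between photographs. A vigorous but short response could therefore pass for indifference.

For green monkeys this is a suspicion. In sooty mangabeys, though, the same stimulus induces IFN-α strongly within two hours, and the response fades sooner than in macaques, which is why brefeldin A should go in at about two hours. Start there, processing blood promptly, since waiting reportedly dulls mangabey cells. Compare blocks at 2, 4 and 8 hours on one blood sample, and follow IFN-α messenger RNA in unblocked cells at those times and at eighteen hours. If the burst is brief, early RNA should be abundant and the early block should reveal more responders.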